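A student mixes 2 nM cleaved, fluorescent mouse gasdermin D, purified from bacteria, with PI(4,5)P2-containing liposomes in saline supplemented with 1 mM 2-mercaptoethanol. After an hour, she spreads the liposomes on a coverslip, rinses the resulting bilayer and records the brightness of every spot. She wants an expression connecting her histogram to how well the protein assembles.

Let A(n) be the number of n-mers supplied per area and r(n) the fraction retained after rinsing. With dark tags accounted for, density is D = ΣA(n)r(n), and the histogram is A(n)r(n)/D. Uniform losses cancel from the histogram, so only density reveals them.

Millimolar reductant can sharply lower retention at this protein concentration. She should therefore omit mercaptoethanol and compare dilution-corrected densities with and without it before interpreting sizes. That also checks an effect on which laboratories disagree. Before protecting cysteines, she should test for existing S-acylation by hydroxylamine-dependent thiol capture.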